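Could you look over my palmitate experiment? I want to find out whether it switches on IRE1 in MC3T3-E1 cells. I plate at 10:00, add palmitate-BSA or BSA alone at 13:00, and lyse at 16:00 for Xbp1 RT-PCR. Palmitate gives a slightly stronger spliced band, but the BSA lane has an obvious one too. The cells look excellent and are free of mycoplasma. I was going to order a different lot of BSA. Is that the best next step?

Your lysis falls six hours after plating, just when MC3T3-E1 cells show their strongest splicing from the passage itself. Healthy cultures do this without any additive, and it fades to baseline by 24 hours. That probably explains the BSA lane and may be making palmitate look weaker than it is. Your control reveals the background, but you cannot safely subtract it, because the two responses may not add near saturation. I would change the schedule before buying anything.

1. Plate at 10:00 as usual, but treat the next day, no earlier than 10:00. This is the essential change. Expect roughly one doubling overnight, and seed so that the wells are still subconfluent at lysis.
2. Keep your normal dissociation method. The splicing goes with attachment and flattening, and cells released with EDTA alone show it too.
3. Give all groups the same plastic and the same interval since plating, and write both down.
4. Run palmitate-BSA, BSA alone and plain medium. Start a positive control of 2 mM DTT at 10:00 on treatment day, add your other treatments at 13:00, and lyse everything at 16:00.
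5. Amplify across the 26-nucleotide intron. For each lane, divide the spliced signal by the spliced plus unspliced signal, and present the control fractions alongside the fold induction.
6. Also extract a subconfluent dish that has sat undisturbed for about 48 hours. If your plain-medium wells exceed it, allow more recovery time. If only the BSA wells exceed it, then investigate the BSA.

Should you later want a shorter wait or another cell line, first collect untreated samples at 3, 6, 9 and 24 hours and at the planned treatment time, on three independent occasions. Treat only once the signal has come back down to the undisturbed level. Little is known about hours 9 to 24, and lines differ in whether they respond at all.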